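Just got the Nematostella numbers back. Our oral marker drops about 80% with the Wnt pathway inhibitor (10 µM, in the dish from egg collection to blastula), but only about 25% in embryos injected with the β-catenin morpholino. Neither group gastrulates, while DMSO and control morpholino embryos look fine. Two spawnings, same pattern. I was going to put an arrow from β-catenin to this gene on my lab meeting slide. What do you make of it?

I'd draw the arrow dashed and put both numbers beside it. The gene probably depends on Wnt signalling, but the evidence comes mostly from the drug. If this is qPCR, a 25% drop is only about 0.4 cycles, which two spawnings can't convincingly separate from noise. Neither treatment shows that the link is direct.

My best bet is that the morpholino gives a partial or late knockdown. It leaves maternal β-catenin protein and any made before injection untouched, whereas the drug is there from the start. Did you inject after fertilization? In the urchin Paracentrotus, a brief burst of translation at fertilization is enough to switch on some β-catenin dependent genes, though Nematostella may differ. Gastrulation could simply need more β-catenin than your marker does, so the shared phenotype doesn't mean equal inhibition. The other serious possibility is that 10 µM for that long has effects beyond β-catenin, including a developmental delay that would make a rising transcript look strongly reduced.

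The quickest check is to run two or three established β-catenin responsive genes, such as brachyury, foxA and axin, on the cDNA you already have. If they also fall hard with the drug and barely with the morpholino, weak knockdown is the likely explanation. If they collapse with both while your marker responds only to the drug, the morpholino works, but I'd rule out a late block before taking the arrow off. Include a zygotic gene that shouldn't need Wnt, to catch general delay or toxicity.

At the next spawning, try 1, 3 and 10 µM inhibitor, plus a group treated only from mid-cleavage, and a modest morpholino dose series with matched controls. If you've been injecting zygotes, add siblings injected before fertilization at the same dose. A bigger drop there would suggest that early protein was sustaining your marker. Keep only tracer-positive embryos, since poorly injected ones dilute the effect, and check staging with a nuclear stain. Fix some for in situs and, if you have a working antibody, nuclear β-catenin.

If it stays ambiguous, deplete the signalling pool another way, with cadherin intracellular domain mRNA, and see whether activating the pathway with 1-azakenpaullone expands the marker. Loss with one and expansion with the other would earn a solid arrow. For now, label it "inhibitor sensitive, β-catenin dependence to be confirmed".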